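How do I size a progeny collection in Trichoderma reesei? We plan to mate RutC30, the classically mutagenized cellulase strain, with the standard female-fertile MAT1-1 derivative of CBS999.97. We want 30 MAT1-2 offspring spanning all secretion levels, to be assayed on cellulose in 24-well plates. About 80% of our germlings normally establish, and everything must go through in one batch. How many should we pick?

Best answer: Start by asking what stands between the making of a spore and its entry in your spreadsheet. It has to live, and with a heavily altered parent, living may depend on which chromosome segments it received. Any marker linked to an unfavourable segment is then underrepresented before you pick a single colony.

Your altered parent is RutC30 and your marker is mating type. Theory won't tell you the direction, but this pair is known to give only about one MAT1-2 in four, probably because rearrangements kill some spores. Establish 60 isolates and you'll have about 16 of your 30. You may also read that high producers are biased toward MAT1-2. They are, but only relative to that low starting share.

Viable progeny here don't segregate 1:1, so calculate from the overall frequency for this cross, p = 0.27. For about 95% assurance of k strains, take the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5. With k = 30, that is 142 established isolates, or 178 germlings at your establishment rate. For a cautious budget, use p = 0.22, which gives 176 isolates and 220 germlings.

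To avoid adding a bias of your own, spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and take every germling from each plate you use. Type against both testers, and compare your fraction with the planning value.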